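On plain agar, fly larvae stay in yeast paste laced with Erwinia bacteria. On nutrient agar, they start leaving within minutes. The bacteria probably need fresh nutrients to produce whatever repels them, however nourishing the paste looks.

Cultured fly cells overexpressing Hedgehog protein can also go short amid plenty. Its maturation consumes cholesterol, which they cannot synthesize, and secretion improves when extra is added to complete medium. Both systems seem less capable than they are.

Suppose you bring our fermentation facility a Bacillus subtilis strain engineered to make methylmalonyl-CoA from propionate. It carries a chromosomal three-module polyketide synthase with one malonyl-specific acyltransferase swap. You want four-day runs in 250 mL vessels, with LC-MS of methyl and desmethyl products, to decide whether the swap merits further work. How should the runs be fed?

An introduced pathway brings demands that an ample-looking feed may miss, leaving its output deceptively low. Propionate covers two modules, but the third needs malonyl-CoA as Hedgehog needs cholesterol. A shortage could favour methyl product and end a promising project.

We suspect this because propionate-fed E. coli has too little malonyl-CoA for a fair test: malonyl swaps can make mostly methyl product. There, malonate alone does little, but adding its importer MatC and ligase MatB as well can change the ratio over a hundredfold.

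To check in Bacillus, bring a matBC derivative along with the parent. We will run each at fixed propionate, with and without neutralized malonate, initially 20 mM, and measure growth, malonyl-CoA and both products. Decide on the swap once malonyl-CoA is demonstrably higher.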